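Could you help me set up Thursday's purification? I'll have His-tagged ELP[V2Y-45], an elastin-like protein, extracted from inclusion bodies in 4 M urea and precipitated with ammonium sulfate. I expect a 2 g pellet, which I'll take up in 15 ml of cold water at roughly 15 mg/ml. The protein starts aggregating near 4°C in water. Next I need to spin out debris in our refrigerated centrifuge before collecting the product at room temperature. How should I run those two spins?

Pre-chill the rotor and run the first spin for just 2 minutes at 4°C and 17,000 g. Take off the supernatant promptly and save the pellet.

Your protein's transition spans a range of temperatures, so most of it can stay in the cold supernatant, but the loss grows with spin time. A conventional 30-minute spin can discard about a third. For this construct, 2 minutes roughly halves that loss, although your centrifuge may give different figures. Early aggregation could explain the loss, and the increase with time may come mainly from the sample warming during the run.

Hold the supernatant at room temperature for 30 minutes, then spin for 20 minutes at 25°C and 17,000 g and collect the pellet. Leave this spin at full length, since you now want the product to sediment.

Whether the brief cold spin costs purity isn't established, so run the product on a gel beside volume-matched cold pellet and supernatant samples. If the purity is acceptable, stay with 2 minutes, and discard the cold pellet only after you have seen its lane.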